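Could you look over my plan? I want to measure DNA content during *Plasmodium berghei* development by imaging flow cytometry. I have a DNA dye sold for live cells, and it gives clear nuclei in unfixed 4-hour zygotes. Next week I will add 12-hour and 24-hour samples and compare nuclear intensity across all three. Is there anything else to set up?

First test whether your dye enters the older stages. Tubulin Tracker Deep Red, also sold as cell-permeant, stains early zygotes yet scarcely stains intact ookinetes. That evidence is slim, other labs' findings are mixed, and DNA dyes may behave differently. Similar exclusion would, however, look like DNA loss.

Split each later sample after dispersal through a 26-gauge needle. Give one tube 2 minutes in 250 µg/mL L-α-lysophosphatidylcholine and wash it, leaving its partner untreated. Use PBS supplemented with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Include 12 hours, since nobody knows when the barrier develops.

Stain each pair identically with your dye and anti-P25, filter, and gate on P25 and morphology without using DNA signal. Then compare nuclear brightness and the fraction labeled within each pair.

If treatment reveals nuclei or brightens them, access is probably limiting. It may open only some cells, so treated intensities still cannot establish DNA content. In that case, make your measurement on conventionally fixed, permeabilized samples.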